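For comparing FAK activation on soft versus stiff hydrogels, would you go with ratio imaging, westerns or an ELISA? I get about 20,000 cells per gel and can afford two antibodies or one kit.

I'd use ratio imaging with rabbit anti-pY397 FAK and mouse total FAK, since 20,000 cells is plenty for microscopy but yields only a few micrograms of protein.

Fix in warm 4% PFA for 10 to 15 minutes, permeabilize with 0.1% Triton, and start both antibodies around 1:200. Measure background-subtracted ratios at identical settings in 30 to 50 cells per condition, across three independent experiments. Use whole-cell masks, because cells on soft gels may have few distinct adhesions. Invert the gels onto coverslips if working distance is limiting.

- Westerns are better for a population average if you can pool three to five gels per lane, so buy antibodies validated for both uses.
- An ELISA suits many conditions, provided one kit measures both phospho and total FAK at your input.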